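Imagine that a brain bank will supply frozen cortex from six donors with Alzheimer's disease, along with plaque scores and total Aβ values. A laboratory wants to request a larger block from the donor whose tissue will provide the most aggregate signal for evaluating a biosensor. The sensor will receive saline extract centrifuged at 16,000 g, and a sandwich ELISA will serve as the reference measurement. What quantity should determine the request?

The sensor's extract is spun at only 16,000 g, so it can retain material that ultracentrifugation would remove. Write its signal as A + B, where A survives 100,000 g and B sediments. An ultracentrifuged extract reports only A. Total Aβ includes insoluble deposits and fixes neither term.

These measures demonstrably disagree in 18-month-old mice: tg-UppSwe trails tg-ArcSwe and tg-Swe in total Aβ and in A, yet leads in A + B by 3D6-3D6 ELISA. In human cortex, such a reversal is something to check for.

Bead-homogenise several pieces per donor at 1:5 in Tris-buffered saline, then centrifuge for an hour at 16,000 g and 4 °C. Mix and divide each supernatant. One half, kept cold in a matching tube, gives A + B. The other, respun at 100,000 g, gives A. Assay serial dilutions with the reference antibody pair, using amyloid-negative cortex as a blank.

Subtraction estimates B without revealing its origin, and diffuse plaque scores are no proven substitute for measurement. Request the donor with the greatest A + B, treating differences within sampling scatter as ties.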